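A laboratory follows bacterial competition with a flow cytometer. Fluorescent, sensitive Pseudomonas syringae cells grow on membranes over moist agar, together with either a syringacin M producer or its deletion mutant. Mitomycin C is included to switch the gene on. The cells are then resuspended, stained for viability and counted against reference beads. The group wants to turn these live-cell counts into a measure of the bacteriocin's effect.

Let N be the live sensitive count with the mutant, and N × f the count with the producer. Their log ratio is S = log10(1/f), so shared stresses cancel.

Only released bacteriocin lowers f. Induction raises transcription, but the protein probably stays inside, leaving S near zero. Drying supplies the release.

Therefore, grow both mixtures for 16 hours, dry the membranes for 4 hours at 33% humidity, and regrow them unrinsed on fresh medium until hour 48. Evidence is limited to one strain pair, so confirm a positive S by plating.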